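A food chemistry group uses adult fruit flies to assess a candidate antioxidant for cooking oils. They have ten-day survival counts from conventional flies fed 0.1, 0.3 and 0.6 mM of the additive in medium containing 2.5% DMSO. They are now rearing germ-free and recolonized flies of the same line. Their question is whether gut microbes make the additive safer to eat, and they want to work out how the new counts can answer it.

A fly counted alive has escaped background mortality, the solvent and the additive. For microbial condition m, solvent fraction f and dose c, write the surviving fraction as

S(m, f, c) = B(m) × V(m, f) × A(m, f, c).

B is survival on plain food, V is the factor by which solvent changes it, and A is the further factor due to the additive. The group wants to compare A across conditions.

Reusing the recipe assumes that V is near 1 for everyone. However, 2.5% DMSO can kill germ-free adults while sparing conventional ones. Their lower V then looks like evidence that microbes detoxify the additive.

Plain-food and vehicle controls reveal V, but cannot rescue the curve. As V shrinks, fewer survivors remain to distinguish doses, and A itself may differ in flies already harmed by solvent. The design must therefore bring V close to 1 before dosing begins.

1. Set f for the most sensitive flies, starting at 0.0025, or 0.25%, at most.

2. Since c = f × stock concentration, that fraction requires stocks of 40, 120 and 240 mM, each used at 250 µL per 100 mL of medium.

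3. Verify complete dissolution before sterile filtration. Failing that, reduce the highest dose, mix the additive straight into the medium, or validate another carrier. Increase f only after a germ-free tolerance test.

4. Estimate V in a germ-free pilot on the intended medium for ten days, scoring each sex separately. This matters because the starting level rests on one strain, with no established toxic threshold.

5. Fix f across the whole experiment, including a fresh conventional series.

6. Measure plain-food and vehicle survival for every m, since recolonization need not restore tolerance. Wherever V falls clearly below 1, reduce f for all groups and repeat.

Finally, calculate A = S(m, f, c) / S(m, f, 0) within each condition and compare those ratios.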